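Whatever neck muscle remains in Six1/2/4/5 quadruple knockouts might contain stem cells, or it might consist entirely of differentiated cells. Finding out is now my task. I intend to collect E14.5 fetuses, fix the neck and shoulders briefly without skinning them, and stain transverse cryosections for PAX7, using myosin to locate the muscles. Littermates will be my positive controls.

The tempting conclusion would be that myosin without PAX7 means muscle without stem cells. I can't draw it from our routine stain. In this genotype at this age, cells can stay dark after citrate and Triton, despite good control staining, yet show up after cold acetone. Nobody should mistake that for a thoroughly validated result, but 20 extra minutes is cheap enough to make acetone my default.

The cause is unsettled. Mutant cells may make less PAX7, or fixing through skin may affect the antigen or access to it.

First, I'll match the dissections, treating the skin the same way in every animal. All samples will have 15 minutes in 4% paraformaldehyde at room temperature.

Next, I'll cut serial sections at 10–12 µm so that each small muscle appears on several slides. One slide goes into −20°C acetone for 10 minutes and then air-dries for 10. Its neighbor goes into pH 6 citrate at 95°C for 15 minutes and then cools for 20. A third receives both treatments. I'll block with 0.5% Triton and 5% horse serum, then stain, keeping a no-primary partner for each condition.

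Then comes the decisive reading. Acetone is helping if the same mutant muscle shows nuclear signal with it that is lacking both with citrate alone and without primary. In that case, both genotypes get the better acetone condition before I count. If citrate does equally well, I'll stay with it.

Finally, the cells could truly be scarce, as they are in this mutant's back muscle, and faint ones could evade all three treatments. A complete blank will need an independent progenitor marker. Pax7 RNA alone won't do, since it may decline with the protein, and lineage labeling alone would include differentiated progeny.

I'll report PAX7+ cells if any treatment shows them convincingly, and call these muscles devoid of stem cells only if the independent marker is blank too.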